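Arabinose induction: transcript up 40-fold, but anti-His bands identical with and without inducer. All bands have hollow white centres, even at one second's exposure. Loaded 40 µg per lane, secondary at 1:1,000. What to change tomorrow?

Dilute the secondary to 1:20,000 and load much less. Hollow centres mean excess HRP is exhausting the substrate, so this blot can't show a difference.

1. Load 5, 1 and 0.2 µg of both samples, plus an empty-vector control to confirm the band is yours.
2. Keep the primary unchanged, wash well and use standard ECL. Image promptly, comparing only solid, unsaturated bands that weaken with dilution.
3. Stain a parallel gel with Coomassie at 10 to 20 µg per lane, which may show the induction directly.

If the uninduced band is still strong, suspect leaky expression and add 0.2% glucose to the starter and uninduced cultures, washing it out before induction.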